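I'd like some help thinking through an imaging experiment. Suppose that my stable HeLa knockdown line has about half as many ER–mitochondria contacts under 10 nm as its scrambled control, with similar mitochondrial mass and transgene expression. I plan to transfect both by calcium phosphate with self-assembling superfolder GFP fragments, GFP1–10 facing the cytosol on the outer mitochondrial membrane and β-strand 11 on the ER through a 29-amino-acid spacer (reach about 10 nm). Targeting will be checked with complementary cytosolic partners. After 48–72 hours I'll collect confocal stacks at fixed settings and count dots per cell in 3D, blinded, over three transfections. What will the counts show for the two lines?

I'll start with what makes a dot. GFP1–10 and strand 11 fluoresce only after they assemble, and with this spacer they can meet only where the membranes come within roughly 10 nm. That matches the class of contacts that differs between the lines. Mitochondrial mass and expression are similar, and the cytosolic partners will check that each fragment is correctly placed and accessible, so I have no obvious source of unequal detection.

My main hesitation is that assembly is essentially irreversible, so each completed GFP links the two organelles. Could the reporter create enough contacts to erase the difference? The fragments cannot pull distant membranes together, although they can hold an existing apposition, catch a fleeting one, or extend its edges. To equalise the counts, that capture would have to supply most of the dots regardless of the cell's own tethering, or saturate the available mitochondrial surface. A visible dot needs many assembled molecules in one place, and assembly is slow, which favours sustained contacts over brief encounters. Both lines also carry the same reporter load for the same time. I would therefore expect some stabilisation in both, with the difference surviving. Extensive zippering should show up as ER wrapped around mitochondria and continuous fluorescence, most likely in the very brightest cells.

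I also wonder about resolution, since neighbouring contacts can merge into one confocal spot. That could undercount the control somewhat more, but hiding a twofold difference would take severe crowding, which is unlikely while the dots remain discrete across a spread HeLa cell.

So I expect discrete dots where ER meets mitochondria in both lines, with clearly fewer per cell in the knockdown, roughly half the scrambled count. The ratio may be a little compressed, and I would treat the counts as a relative measure of close contacts, but the experiment should show the reduction as planned.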